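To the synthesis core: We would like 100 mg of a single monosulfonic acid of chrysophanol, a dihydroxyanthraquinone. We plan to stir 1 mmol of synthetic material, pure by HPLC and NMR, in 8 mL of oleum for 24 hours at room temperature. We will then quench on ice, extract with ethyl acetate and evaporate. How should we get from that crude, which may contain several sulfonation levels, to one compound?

Reply: Contamination by related plant pigments is the usual concern with chrysophanol, but your verified synthetic material removes it. We are more interested in the fact that your workup never removes all the ingredients for further reaction. A sample left in that state can go on changing, so its early components dwindle while their products accumulate. Enzymologists meet this with doubly hydroxylated arginine, which disappears from protein-free samples, apparently by decaying into singly hydroxylated forms that can be mistaken for the enzyme's work.

Your crude will probably carry acid and water, which could strip off sulfonic acid groups. If so, its first spectrum will understate the monosulfonic acid available, and an immediate column will discard material that could have become product.

Emodin, which has one more hydroxyl, does behave this way. Out of oleum, its di- and trisulfonic acids converge on one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature, and no disulfonated isomer persists. For your less activated compound, this is only a suspicion.

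Record a proton spectrum at once, then stir the whole crude in that solvent pair without neutralising it. Take spectra at one and three hours with an internal standard, sampling both layers and any solid. Look for real growth of the monosulfonic acid, and for chrysophanol, which would mean that loss has gone too far. If nothing changes, separate the mixture. If it converges, purify once the polysulfonated signals have gone.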